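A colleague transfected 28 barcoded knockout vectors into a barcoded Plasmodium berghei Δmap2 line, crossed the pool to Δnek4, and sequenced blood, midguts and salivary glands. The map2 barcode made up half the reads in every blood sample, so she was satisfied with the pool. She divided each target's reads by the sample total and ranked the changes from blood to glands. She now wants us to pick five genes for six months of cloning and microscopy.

Before picking genes, calculate background reads divided by background plus target reads for every replicate and stage. Inheritance predicts 50%, but blood cannot establish neutrality after fertilization. With Δmap2, expect a lower, erratic share in oocysts and sporozoites, which inflates her target frequencies. Evidence for this is limited, so check her own counts. If the share falls or scatters, treat the ranking as provisional. Dropping background reads removes the inflation but leaves any genetic interactions. Repeat in Δhap2, piloted through to glands, before committing six months.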